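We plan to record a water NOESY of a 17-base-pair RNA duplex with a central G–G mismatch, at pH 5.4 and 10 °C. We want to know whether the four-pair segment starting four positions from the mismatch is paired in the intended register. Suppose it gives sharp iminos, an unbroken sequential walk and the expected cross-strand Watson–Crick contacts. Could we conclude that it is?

Your duplex contains a site that can alternate between two arrangements, and such movement can broaden peaks until short distances appear long. In a G–G Hoogsteen pair, swapping between syn–anti and anti–syn can make both bases seem anti. Establishing that geometry takes N1-methylguanosine trapping and C8 shifts.

That error requires someone to draw a conclusion from a weakened peak. Your conclusion would rest on contacts that are present, in a segment away from the mismatch. The guanines may well be flipping, but that cannot manufacture a complete set of Watson–Crick connections in the intended order.

So yes, you could. Assign the walk as usual, confirm the partners from their cross-strand contacts, and report the segment as paired in register.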